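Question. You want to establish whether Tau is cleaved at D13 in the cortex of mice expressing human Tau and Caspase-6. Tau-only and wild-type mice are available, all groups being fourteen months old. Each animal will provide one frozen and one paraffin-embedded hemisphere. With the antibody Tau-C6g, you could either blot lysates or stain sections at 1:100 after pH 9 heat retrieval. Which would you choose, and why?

Model answer. Age often confounds comparisons of Tau, but these groups are matched.

What separates the methods is how much they reveal about the molecule bound. Staining gives only its location, so an unintended target in the expected cells passes for the real one. Separating the proteins first adds a test of size.

Under the stated conditions, Tau-C6g labels wild-type brain although mouse Tau lacks its epitope. The target is unknown and could account for all the transgenic signal too. Convincingly stained cortical neurons would therefore invite a claim of cleavage that they cannot support.

I would choose a denaturing blot, loading 20 µg of each RIPA lysate. As a standard, I would incubate 200 ng of recombinant human Tau with 330 ng of active Caspase-6 for one and four hours at 37°C, then choose an antibody dilution that detects digested but not intact Tau. A positive sample must have a Tau-sized band missing from wild-type brain and undigested Tau, and crediting Caspase-6 also requires an increase over Tau-only mice. An empty lane would leave the question open, since Tau-C6g can miss cleaved brain-derived Tau even when the standard works.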